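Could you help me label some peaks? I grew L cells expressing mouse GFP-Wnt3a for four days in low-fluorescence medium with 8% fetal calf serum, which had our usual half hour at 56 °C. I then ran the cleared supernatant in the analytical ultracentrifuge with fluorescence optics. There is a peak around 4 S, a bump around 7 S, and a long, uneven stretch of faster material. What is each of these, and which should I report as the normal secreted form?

The forms of Wnt3a in conditioned medium depend on the state of the serum that the cells grew in. Serum supplies the carrier afamin, and treatment at 56 °C impairs formation of the Wnt3a–afamin complex. Your small bump and abundant fast material fit that history, so this sample alone cannot define a normal form.

1. Repeat the culture with a single serum lot in three versions: never heated, heated beforehand, and heated beforehand but supplemented with purified afamin. This step matters most. Collect medium from nonexpressing cells too.

2. Spin at 42,000 rpm and 20 °C. Do not concentrate the samples or add detergent, as either can change assembly.

3. Fit c(s), measure the medium's viscosity η and density ρ, and calculate s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). Here v̄ is partial specific volume, and w refers to water at 20 °C.

4. Label 4.2 S as albumin-associated background if the nonexpressing control has it. The afamin complex lies near 7.0 S, a probable trimer near 9.6 S, and larger assemblies beyond. Monomer should be negligible. Give no masses for the larger peaks, which move on dilution and may include serum components.

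5. Express each region as a share of total area, because height understates broad features. Expect about a third in the complex and about half in high-molecular-weight forms even without heating. You will have to measure how far heating shifts your lot.

6. Confirm that added afamin rescues the 7 S peak and that afamin immunodepletion shrinks it.

7. Test the fast material before calling it junk, since it appears to stay active. Compare reporter activity per background-subtracted GFP fluorescence across the media. Also co-culture with cells secreting the Frizzled8 cysteine-rich domain, which should move signal to about 6.0 S. With sFRP2, expect a less complete shift to about 5.4 S.

Report a mixture of forms, and state the serum treatment beside each profile.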